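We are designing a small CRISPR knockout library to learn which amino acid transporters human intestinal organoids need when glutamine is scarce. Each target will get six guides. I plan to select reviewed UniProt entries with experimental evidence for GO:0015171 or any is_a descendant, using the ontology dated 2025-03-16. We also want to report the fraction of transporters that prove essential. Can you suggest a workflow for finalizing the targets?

Your most useful step is to audit the terms that define the library. Experimental evidence supports a protein's assignment to a term. It says nothing about whether that term has the right parent.

In your ontology version, glutamate-gated ion channels (GO:0004970) descend from amino acid transporter activity, even though their cargo is inorganic ions. Humans have 18 ionotropic glutamate receptor genes, so they could plausibly make up a tenth to a fifth of your targets. That is only an estimate, which you can check by counting them in your export. Each would waste six guides and enlarge your denominator.

Begin with a sheet listing the root and all is_a descendants, their definitions and their directly annotated proteins. Read every populated row against the rule that the amino acid itself must move across the membrane. Where a row fails, trace its ancestry until you find the link responsible.

Next, calculate:

Allowed terms = (root and descendants) − (faulty terms and their descendants).

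Here that means subtracting the GO:0004970 branch, along with anything else your reading uncovers. Record the release, because links change.

Select targets by matching direct experimental annotations to the allowed terms. An export that has already been propagated may label the receptors as transporters. Retain any protein with its own valid support elsewhere in the allowed set.

Group the targets by family, domain and other annotated functions, and look into unexpected groups. Confirm that GRIA, GRIK, GRIN and GRID genes are out, and that SLC1A5 and SLC7A5 are in.

Finally, screen several protein feature representations. Standardize each, reduce it to the principal components covering 95% of the variance, and fit an Isolation Forest. Review anything flagged in half or more. Keep unusual but real transporters, and remember that a whole misplaced family may not look unusual. Then design the guides.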